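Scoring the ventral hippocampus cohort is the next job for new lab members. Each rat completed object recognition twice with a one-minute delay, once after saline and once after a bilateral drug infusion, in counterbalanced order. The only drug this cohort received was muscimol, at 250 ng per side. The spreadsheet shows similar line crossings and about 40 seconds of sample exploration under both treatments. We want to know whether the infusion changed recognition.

1. Confirm the drug. GABA-A antagonists such as picrotoxin can provoke seizure signs and reduce sampling when infused ventrally, even at published subconvulsive doses. These rats received only muscimol, an agonist that suppresses firing, so that concern does not apply. Use the standard analysis.
2. Apply the usual exclusion of under 5 seconds of exploration in either phase, because such brief contact gives unreliable scores. Sampling and movement already match between treatments.
3. Calculate (novel − familiar)/(novel + familiar) for each session and run a paired comparison. Testing each treatment against zero would not show whether they differ.
4. Test the treatment-by-object interaction on raw times, then each object separately, to see where any change lies. Increased time at the familiar object points toward forgetting.
5. Report the difference and its confidence interval as the effect of ventral inactivation on recognition. Keep the conclusion to that site, since dorsal inactivation can impair performance at this delay. Published outcomes are mixed, so check what your own interval supports.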